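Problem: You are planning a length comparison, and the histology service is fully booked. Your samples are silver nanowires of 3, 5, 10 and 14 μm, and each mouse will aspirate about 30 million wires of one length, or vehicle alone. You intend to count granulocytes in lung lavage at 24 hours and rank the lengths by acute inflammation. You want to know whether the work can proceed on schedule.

Background: Lavage gathers only free airspace cells, so it can underrate a fibre whose damage shows in the tissue. The known trouble arises when long amosite asbestos is compared with long silver nanowires at equal mass. The asbestos then causes worse lesions but can give fewer granulocytes.

Diagnosis: Your panel consists entirely of silver nanowires between 3 and 14 μm, given at matched numbers and read at 24 hours. Across that series, lavage and histology give the same order. The booking delay does not affect your ranking.

Action: Confirm each dose using number = dose mass / (density × π × diameter² × length / 4), and report both number and mass. At equal diameter, longer wires need proportionally more mass. Keep the vehicle group and let the 14 μm wires serve as the long-fibre control. Lavage three times with 800 μl of ice-cold sterile saline and count the granulocytes. Go ahead on schedule and rank the lengths by those counts, with no additional mice for histology.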